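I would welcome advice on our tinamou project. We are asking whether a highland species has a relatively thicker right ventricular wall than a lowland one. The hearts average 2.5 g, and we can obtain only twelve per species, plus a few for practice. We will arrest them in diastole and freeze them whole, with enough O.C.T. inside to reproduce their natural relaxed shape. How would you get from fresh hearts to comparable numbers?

Reproducing that shape risks destroying the wall you care about. A right ventricle holding as little as one stroke volume can survive injection and then crack open on freezing.

1. Calculate stroke volume as 0.175 × M^1.05 mL, using heart mass in grams, and put only half into each ventricle. For your average heart, that is 0.23 mL.
2. Try this on the practice hearts, since the ideal fraction is unknown. Go lower if the right wall splits, and suspect a leak first if cavities flatten. Settle on one fraction for both species.
3. Align the long axis, freeze, and take calibrated photographs on the holder after each 500 micrometre transverse step.
4. Find the final two consecutive sections toward the apex that contain the muscular right atrioventricular valve. Average ten readings along each free wall in each section, rejecting torn specimens.
5. Divide by 2 × √(A/π), taking A as the whole section's area.

Present these as standardized values for comparing species, without claiming that they reproduce the living heart.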